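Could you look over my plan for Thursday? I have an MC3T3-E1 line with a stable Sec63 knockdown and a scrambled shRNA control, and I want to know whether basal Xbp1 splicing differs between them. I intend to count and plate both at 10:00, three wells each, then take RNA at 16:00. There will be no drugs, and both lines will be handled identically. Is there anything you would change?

Plate on Wednesday instead. At 16:00 on the day of plating, you would not be measuring basal splicing. Passaging by itself sets off substantial Xbp1 splicing in MC3T3-E1 cells while they reattach and spread, reaching a peak at roughly 6 hours and returning to baseline by 24. Lifting with EDTA gives about as much as trypsin. Identical handling doesn't rescue the comparison, because a difference between your lines could lie in their response to replating rather than in their resting state.

You may wonder why settling onto a dish should activate IRE1, the enzyme that initiates this splicing. The mechanism is unknown. Membrane tension, the cytoskeleton and calcium signals are only possibilities, and protein misfolding has not been established as the cause. Your schedule doesn't depend on the answer, since waiting restores the baseline regardless.

Seed both lines at 10:00 on Wednesday, on the same type of plastic, and leave them for a full day. Lyse all six wells together at 10:00 on Thursday or later, and compare the spliced fractions from those samples.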